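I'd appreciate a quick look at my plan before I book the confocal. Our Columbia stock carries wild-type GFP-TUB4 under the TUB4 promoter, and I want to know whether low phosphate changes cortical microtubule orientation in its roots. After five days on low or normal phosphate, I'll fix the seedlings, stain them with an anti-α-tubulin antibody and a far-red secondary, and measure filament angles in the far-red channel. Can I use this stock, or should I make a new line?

Your stock is fine for this. It causes trouble when people rely on its GFP to see root microtubules, because that fusion labels shoot arrays but stays in the cytosol of root cells. For live root movies, you would want the Thr166-to-alanine version under the same promoter.

Your angles will come from antibody staining of fixed cells. The antibody detects the plant's own tubulin, so it reveals the arrays whether or not the fusion joins them.

Fix both treatment groups in parallel in a microtubule-stabilising buffer, and give them identical wall digestion, permeabilisation and staining. Include a sample without primary antibody to assess background. Check that the normal-phosphate roots have well-preserved filaments, then measure angles relative to each cell's long axis. Match cells by layer and developmental stage, since low phosphate can shorten the growth zones, and treat each root as a replicate.

You can disregard a diffuse glow in the green channel. Book the microscope and stain the stock you have.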